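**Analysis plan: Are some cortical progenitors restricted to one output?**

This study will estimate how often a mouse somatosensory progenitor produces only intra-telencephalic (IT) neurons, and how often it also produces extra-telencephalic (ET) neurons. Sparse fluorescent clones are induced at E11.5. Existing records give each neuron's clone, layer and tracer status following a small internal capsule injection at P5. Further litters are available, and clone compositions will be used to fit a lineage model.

**Cell assignment.** The model will use positively identified IT neurons. Small capsule injections favor E13.5-born cells and miss the non-callosal E12.5 cohort. Treating untraced cells as IT would create false IT-only clones and could wrongly place IT production first in the lineage. Deep-layer negatives in existing records will therefore remain unassigned.

**New material.** We will saturate the corpus callosum at P5, ahead of major pruning, with two injections of about 460 nl of 0.5% fluorescent cholera toxin B. Clones in the opposite hemisphere will be scored at P10. Labeled deep-layer excitatory cells will count as IT, and unlabeled ones as presumptive ET.

**Quality control.** Included brains must show tracer in most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6. A subset will receive a second color subcortically, with double-negative cells reported separately and tested for TLE4.

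**Estimation.** We will divide IT-only clones by all scored clones, counting upper-layer excitatory members as IT. Because deep-layer filling may be incomplete, we will refit the model with presumptive ET cells treated as unknown.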